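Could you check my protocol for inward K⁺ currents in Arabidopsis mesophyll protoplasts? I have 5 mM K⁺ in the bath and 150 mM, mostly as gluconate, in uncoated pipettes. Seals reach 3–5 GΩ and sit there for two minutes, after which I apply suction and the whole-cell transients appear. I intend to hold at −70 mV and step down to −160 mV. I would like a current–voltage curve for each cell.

Your holding potential is a reasonable choice. Negative holding becomes a concern when Arabidopsis leaf protoplasts slip into whole-cell mode before a gigaseal has formed. Those cells often develop an increasing inward current and are lost, so they are better left to settle at 0 mV. Yours have a stable seal of several gigohms before you rupture the patch, so you can proceed conventionally.

1. Break in and hold at −70 mV, which is close to the K⁺ equilibrium potential for your solutions.
2. Allow several minutes for the pipette solution to exchange with the cytosol, then note capacitance, access resistance and baseline current.
3. Compensate series resistance and step to −160 mV in 20 mV increments, using pulses long enough for the current to level off.
4. Return to −70 mV between pulses until the baseline recovers.
5. Correct the voltages for the liquid junction potential, which is substantial with gluconate, and plot steady current divided by capacitance.

Recheck access at the end, and exclude cells in which it or the baseline changed appreciably.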